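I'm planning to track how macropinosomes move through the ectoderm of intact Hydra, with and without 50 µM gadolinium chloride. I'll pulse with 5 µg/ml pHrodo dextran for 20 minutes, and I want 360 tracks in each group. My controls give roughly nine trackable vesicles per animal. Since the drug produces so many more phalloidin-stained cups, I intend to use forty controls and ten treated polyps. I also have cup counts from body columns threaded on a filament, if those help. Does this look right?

Use forty polyps in each group. With ten treated animals, expect around ninety tracks. Gadolinium markedly enriches cups in intact Hydra, but under your conditions it brings no detectable increase in filled macropinosomes. Cups are intermediates and can accumulate by lasting longer or failing to close, so their abundance cannot set your vesicle budget.

Here is how I would proceed.

1. Keep 360 divided by 9 as the calculation for both groups, and image equal areas.
2. Leave the threaded columns out of it. They start with roughly ten times as many cups per cell as fixed intact animals, and gadolinium adds little there.
3. Reduce numbers only after a cargo pilot shows a gain. Existing evidence covers one dose and pulse length, so a modest change remains possible. Run at least three independent preparations of about ten animals per condition, and nest animals within preparations in the analysis.
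4. Count vesicles in the first treated batch. If cups abound but vesicles do not, film actin and dextran together, resolving each cup's roughly two-minute life, and score the fraction that leave a filled vesicle.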